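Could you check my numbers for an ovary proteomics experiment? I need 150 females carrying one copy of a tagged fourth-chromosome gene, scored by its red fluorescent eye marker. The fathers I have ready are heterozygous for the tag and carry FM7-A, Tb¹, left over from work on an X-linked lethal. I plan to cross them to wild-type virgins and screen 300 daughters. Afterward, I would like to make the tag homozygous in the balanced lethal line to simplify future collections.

Three hundred will probably be too few. FM7-A is an X;4 translocation. One piece, Ts(1), carries Bar and Tubby. The other, Ts(4), is an unmarked fourth joined to the rDNA and essential X-tip genes.

Start by writing out both pieces. Your fathers are Ts(1)/Y; Ts(4)/tag. Their tagged daughters normally lack Ts(4), so they have just one X tip and may survive poorly.

Next, make a provisional budget. The tagged fraction of daughters is p = tv/(tv + 1 − t), where t is the tag's share of Ts(1)-bearing sperm and v is those daughters' relative survival. Setting both to 0.5 gives one third, or 450 screened for 150. That survival value is rough, and t is unmeasured. Because rDNA mediates X–Y pairing, Ts(4) might segregate away from the Y and make tagged daughters much rarer.

Therefore, run a pilot, scoring the sexes separately. Calculate a binomial confidence interval for p among daughters, and screen 150 divided by its lower limit. Bear in mind that the missing X-tip copy could also affect your protein measurements.

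For the permanent line, change balancers. A homozygous tag displaces Ts(4), killing the very males that maintain the stock. Cross lethal/FM7-A virgins to fluorescent FM7c males and keep non-Tubby daughters carrying FM7c. Then introduce the tag and make it homozygous, which removes any Ts(4) that has followed unseen. If you must retain FM7-A, the free duplication Dp(1;f)1187 can supply the males' X tip.

Finally, verify the balancer. Cross balancer females to males homozygous for a recessive fourth-chromosome marker, and backcross the balancer daughters to that marker stock. An intact balancer gives the marker phenotype in about half of the balancer sons. The translocation gives essentially none, although marked balancer daughters appear.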